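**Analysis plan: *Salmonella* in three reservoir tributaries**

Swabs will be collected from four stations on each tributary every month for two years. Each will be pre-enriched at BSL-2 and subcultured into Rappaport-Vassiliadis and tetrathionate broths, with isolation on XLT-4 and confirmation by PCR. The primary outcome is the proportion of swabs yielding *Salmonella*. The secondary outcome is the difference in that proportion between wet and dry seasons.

Because both broths can miss culturable *Salmonella*, sometimes for months, two negative broths will not establish a negative result. Throughout the study, every pre-enrichment will also be streaked directly onto XLT-4 on transfer day, incubated at 37°C, and read at 24 and 48 hours. Prevalence will equal swabs confirmed by any route divided by swabs tested. "Not detected" will require negative results from every route. Since supporting evidence is limited, we will report the monthly fraction of positives missed by both broths and estimate the seasonal difference with and without them.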